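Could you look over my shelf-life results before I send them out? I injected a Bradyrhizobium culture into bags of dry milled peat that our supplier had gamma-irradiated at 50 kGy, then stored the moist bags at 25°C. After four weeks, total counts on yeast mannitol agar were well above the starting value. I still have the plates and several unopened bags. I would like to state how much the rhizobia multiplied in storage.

Reporting that rise now could credit your rhizobia with other organisms' growth. Even 50 kGy can leave survivors in dry material, and they can multiply once it is wet.

Test representatives of every colony type by strain-specific PCR, and multiply each total by the confirmed fraction. Also moisten unopened bags with sterile medium, store them identically and plate at intervals for four weeks, keeping plates at least a week. If those stay blank and identity is confirmed, your counts stand. With neither check, you have only an upper bound on recoverable rhizobia.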